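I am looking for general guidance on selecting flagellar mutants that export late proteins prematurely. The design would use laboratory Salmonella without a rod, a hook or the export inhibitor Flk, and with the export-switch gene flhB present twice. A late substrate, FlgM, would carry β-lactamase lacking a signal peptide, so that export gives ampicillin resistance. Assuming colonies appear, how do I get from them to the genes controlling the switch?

The reporter protects a cell whichever way it crosses the inner membrane. In this Salmonella design, survivors include mutants in secY, which encodes the general protein-secretion channel, and mutants in the flagellar pore genes fliP, fliQ and fliR. Searching only among switch regulators misses both.

Begin by deleting fliP from a copy of each survivor and checking resistance again. Those still resistant do not need flagellar export, so put them aside. Map and sequence the rest, starting at flhBAE and fliE–fliR. You will find that the pore mutants require FliK, the hook-length ruler, though they have no hook.

The scientist writes back, "Does anyone know why they need a ruler with nothing to measure?"

The expert replies, "The reason is still open. An altered pore might slow FliK enough for it to flip the FlhB switch, or it might make the switch easier to trip. Either way, the reporter leaves through the flagellar pore, so the sorting is the same. Make the fliP deletions and pursue the isolates that lose resistance."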